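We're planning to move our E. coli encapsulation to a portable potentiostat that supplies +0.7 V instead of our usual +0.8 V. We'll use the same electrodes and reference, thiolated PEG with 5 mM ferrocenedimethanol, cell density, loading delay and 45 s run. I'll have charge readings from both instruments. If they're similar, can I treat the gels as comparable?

Charge counts mediator oxidation, so it tracks cell-laden gel only when that oxidation is similarly productive. The link breaks when you drop to 2 mM or less around *E. coli* and extend the run to compensate, which traps few cells.

You are keeping 5 mM and the same timing. With that mixture, charge and cell profiles are alike from about 0.5 to 1.0 V, and both your settings lie within that range. Go ahead at +0.7 V, compare the charges as planned, and treat similar readings as comparable gels.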